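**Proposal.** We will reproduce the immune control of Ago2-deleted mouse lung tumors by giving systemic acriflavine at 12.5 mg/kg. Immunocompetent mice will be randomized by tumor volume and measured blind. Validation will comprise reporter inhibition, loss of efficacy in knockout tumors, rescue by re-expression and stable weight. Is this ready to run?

**Review.** Biased caliper readings are the usual objection, but blinding covers that. My concern is that a body-wide treatment stands in for a tumor-restricted one. Such a treatment can act on the host's defenses as well, and reach the same endpoint by different means. Here leukocytes will be exposed but never measured, so immune suppression could be written up as immune activation.

Acriflavine can clear every listed check while halving tumor leukocytes and working without T and B cells. Deletion, by contrast, roughly triples leukocytes and needs adaptive immunity. Leukocyte toxicity is suspected but unproven, and results elsewhere are mixed, so this needs checking in our model.

Before starting, please add CD45+ counts per milligram around day five and later. Include drug, vehicle, knockout and wild-type arms in Rag2-deficient as well as normal hosts, and test the intervention-by-host interaction on log volumes. State that the drug will count as reproducing deletion only if immune dependence and direction of infiltration both match.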